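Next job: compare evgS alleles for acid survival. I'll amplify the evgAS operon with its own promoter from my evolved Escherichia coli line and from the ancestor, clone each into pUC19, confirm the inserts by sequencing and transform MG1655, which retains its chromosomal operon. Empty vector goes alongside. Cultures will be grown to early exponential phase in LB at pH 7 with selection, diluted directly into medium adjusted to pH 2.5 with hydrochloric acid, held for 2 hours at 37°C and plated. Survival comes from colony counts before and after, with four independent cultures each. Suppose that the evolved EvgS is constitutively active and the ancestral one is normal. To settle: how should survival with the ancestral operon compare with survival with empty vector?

Your colony counts respond to whatever acid protection the cells have when they meet pH 2.5, regardless of what switched it on. Early exponential cells at pH 7 normally have little, so empty-vector survival should be very low. Carried-over stationary cells could raise that floor, but adequate outgrowth makes this small, and it would affect all your strains.

The harder question is what you would see with no activating mutation at all. A normal EvgS should be largely quiet at pH 7, which suggests that the ancestral plasmid would behave like the vector. However, pUC19 runs to hundreds of copies per cell at 37°C, and your insert brings the response regulator EvgA with its own promoter. Excess EvgA can activate the acid resistance cascade through YdeO and GadE without a signal from EvgS. At that abundance, even a small phosphorylated fraction, supplied by basal kinase activity or acetyl phosphate, can occupy the target promoters.

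The extra ancestral EvgS might restrain this through phosphatase activity, but it would have to offset a very large rise in regulator almost completely. I wouldn't count on that, particularly as partial induction can lift survival a long way from such a low baseline. Empty vector doesn't control for this dosage effect.

I therefore expect the ancestral operon to give substantially higher survival than empty vector, plausibly by orders of magnitude as a rough estimate. It may approach the evolved construct and hide the real difference between alleles, so similar survival would not show that the mutation is irrelevant. To compare them, swap the evgS alleles at the chromosomal locus, or use a single-copy vector in an evgAS deletion strain. There, the ancestral allele should stay acid-sensitive and the constitutive one should protect. A ydeP or gadE reporter read at pH 7 would show directly whether your ancestral plasmid has already activated the pathway.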